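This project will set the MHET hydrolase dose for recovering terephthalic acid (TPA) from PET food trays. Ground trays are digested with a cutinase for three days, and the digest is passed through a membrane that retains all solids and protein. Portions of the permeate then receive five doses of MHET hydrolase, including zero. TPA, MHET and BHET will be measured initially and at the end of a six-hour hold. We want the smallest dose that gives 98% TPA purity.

**Rationale.** Dose selection needs special care when free MHET hydrolase shares a vessel with a PET hydrolase that is still attacking plastic. There it can slow depolymerization immediately and relieve inhibition only later, so purer product may conceal lower conversion. That behavior is not seen consistently and should be checked by time course in any combined reaction. Our second enzyme meets only permeate, which contains neither plastic nor cutinase. There is no depolymerization left to slow, so an ordinary endpoint dose curve is appropriate.

**Calculation.** For each portion, we will calculate purity as moles of TPA divided by the summed moles of TPA, MHET and BHET. We will plot six-hour purity against dose, using the zero-dose portion to show spontaneous hydrolysis. Purity should rise toward a plateau.

**Quality control.** The summed moles should match the initial value within assay error. A discrepancy will prompt checks of calibration, evaporation and precipitation.

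**Decision.** We will adopt the lowest dose whose replicates all reach 98% and verify it on another batch of permeate.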